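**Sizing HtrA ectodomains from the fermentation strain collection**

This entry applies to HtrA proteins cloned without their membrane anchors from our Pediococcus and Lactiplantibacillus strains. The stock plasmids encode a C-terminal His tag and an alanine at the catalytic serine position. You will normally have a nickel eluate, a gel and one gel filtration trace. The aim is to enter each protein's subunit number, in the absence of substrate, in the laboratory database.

Base the entry on wild-type protein. The stock substitution can shift an HtrA from monomer to mostly hexamer. How widely this happens is unknown, so check each homolog.

1. **Put the serine back.** This step matters most. Keep the tag and construct ends identical. Refolding the stock protein is no alternative, because it removes ligands while leaving any effect of the mutation.
2. **Purify both versions under native conditions.** Follow nickel affinity with gel filtration and retain all peaks, including late ones. Active ectodomains can be stable, so test a stored aliquot before assuming self-digestion.
3. **Verify the wild type.** Check its length by SDS-PAGE, then confirm that 10 µM enzyme cuts 10 µM β-casein at 37°C. This distinguishes a small functional species from damaged material.
4. **Size the pair under equal conditions.** Load a calibrated column at 10, 50 and 200 µM, and vary pH from about 6 to 9. Peaks that advance with concentration suggest association, while acid can dissociate some HtrAs.
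5. **Calculate apparent mass over sequence mass.** A value around 1.2 is compatible with a flexible monomer. Do not default to three subunits for these organisms. Resolve doubtful values by ultracentrifugation or multi-angle light scattering, since shape affects elution.
6. **Rerun each isolated peak.** Species may exchange slowly, so their abundance can record the history of the preparation.
7. **Enter the result for intact, active wild type without substrate.** Mark the entry provisional if that protein is unobtainable. List complexes found only with the stock construct as mutant-associated. To examine them, search for peptides by mass spectrometry, refold, and reintroduce substrate.
8. **Request cryo-EM only for the structure of large complexes.** It overlooks most monomers of this size and cannot identify the dominant state.

Label every entry as applying to the soluble ectodomain. Membrane-bound or substrate-loaded enzyme may still assemble.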